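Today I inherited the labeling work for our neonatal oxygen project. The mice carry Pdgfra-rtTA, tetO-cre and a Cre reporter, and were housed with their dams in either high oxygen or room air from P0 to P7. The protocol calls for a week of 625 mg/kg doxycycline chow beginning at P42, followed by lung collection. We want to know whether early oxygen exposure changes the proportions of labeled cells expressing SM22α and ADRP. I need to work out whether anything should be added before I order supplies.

I will put the doxycycline chow in the hoppers at P42, just as the protocol says. The neonatal setting made me think about delivery, because diet alone can under-label when induction starts at birth. Newborns take no solid food, and milk probably passes along too little drug, which is why they are given 100 mg/kg intraperitoneally at P0 in addition to the dam's chow. Here only the oxygen exposure is neonatal. At six weeks these mice will have been weaned for about three weeks and will eat the pellets themselves, so there is no reason to add injections.

The work will go in this order.

1. I will confirm genotypes and keep everyone on ordinary food until P42, so that earlier driver activity is not recorded.

2. I will reserve some mice of the same genotype from each exposure group to remain undosed. Their lungs should contain only occasional reporter-positive cells.

3. For the rest, I will replace all food with the 625 mg/kg diet from P42 to P49, making the usual checks of food intake and body weight.

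4. At P49 I will collect the lungs, process both groups alike and stain for PDGFRα, SM22α and ADRP.

5. To get efficiency, I will count PDGFRα-positive cells and work out what fraction show the reporter. I want this for both groups, since unequal coverage would complicate the comparison.

6. To answer the biological question, I will count labeled cells and work out what fraction show SM22α or ADRP, treating each mouse as one observation. These proportions tell me nothing about how complete the labeling was.

7. In the write-up, I will describe the population as cells that expressed the driver during the feeding week, plus their progeny.

The only induction supply I need to order is the chow.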